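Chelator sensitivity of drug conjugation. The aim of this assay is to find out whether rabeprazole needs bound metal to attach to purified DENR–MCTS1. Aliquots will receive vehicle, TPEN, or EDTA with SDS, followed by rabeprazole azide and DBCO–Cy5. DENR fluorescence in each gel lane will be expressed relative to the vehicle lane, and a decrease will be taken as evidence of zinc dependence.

The customary approach keeps thiol blockers away from a cysteine probe for fear of competition. That precaution is unnecessary for this site, and omitting the blocker altogether spoils the reference lane: DENR is pale and blurred, and MCTS1 carries label. A decrease is hard to judge from such a baseline.

1. **Prepare the complex without reducing agents.** The probe attaches through a disulfide, which they would cleave.

2. **In a chelator-free pilot, add 2 µM probe and at least 1 mM N-ethylmaleimide (NEM) together.** This is the key step. The metal-bound cysteines are largely protected from NEM but still conjugate. To the eye, at least, DENR becomes stronger and better defined while its partner recedes. Suppressed thiol–disulfide exchange is the favoured explanation.

3. **Incubate for 10 minutes at room temperature, timing every tube alike.** Such brevity may not be essential, but NEM itself removes zinc over time, and 2.5–5 mM ruins some zinc sites within 15 minutes.

4. **Set up three more pilot tubes, with NEM before the probe, NEM directly after labelling, and no NEM.** It remains to be shown that early blocking outdoes a fast quench.

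5. **Make a probe-free copy of every tube.** DBCO–Cy5 reacts with open thiols, and these copies expose that background.

6. **Click with 1 µM DBCO–Cy5 for 2 hours and scan one non-reducing gel.** Select early NEM if it gives more DENR signal with less background than late NEM. Failing that, select the fast quench.

7. **Run the chelator series on the selected schedule, and stain for loading.** Identical NEM treatment keeps the lanes comparable. Expect TPEN to lower labelling and EDTA with SDS to eliminate it.

SDS also unfolds the protein, so that empty lane cannot isolate the role of zinc. Rest your conclusion about zinc dependence on TPEN versus vehicle.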